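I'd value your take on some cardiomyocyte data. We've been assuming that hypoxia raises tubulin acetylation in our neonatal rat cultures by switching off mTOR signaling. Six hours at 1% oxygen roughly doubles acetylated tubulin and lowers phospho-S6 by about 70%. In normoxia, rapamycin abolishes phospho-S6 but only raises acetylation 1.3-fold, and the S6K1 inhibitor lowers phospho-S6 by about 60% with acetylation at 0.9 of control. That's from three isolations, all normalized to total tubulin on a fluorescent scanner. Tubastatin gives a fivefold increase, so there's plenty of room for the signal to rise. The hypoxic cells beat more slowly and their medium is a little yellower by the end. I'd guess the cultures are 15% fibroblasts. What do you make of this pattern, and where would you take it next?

Your data argue that mTORC1 inhibition is at most a modest part of the effect. Rapamycin suppresses phospho-S6 more than hypoxia does yet gives much less acetylation. With three isolations, I'd also check whether the 1.3-fold rise appears in each.

Give the S6K1 inhibitor less weight if it's PF-4708671. Switching off mTORC1 leaves S6K1 dephosphorylated at Thr389, whereas this drug blocks catalysis while raising that phosphorylation. The dephosphorylated form may support tubulin acetylation, so a flat or lower signal with the drug doesn't count against your model. That mechanism is unproven, and 0.9 may simply be no change. Blot your existing lysates for phospho-Thr389 and total S6K1: if the drug and hypoxia move the site in opposite directions, test S6K1's role by knockdown in hypoxia instead.

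The main gap is that rapamycin spares much of 4E-BP1 phosphorylation and, acutely, mTORC2. I'd therefore next run vehicle, 100 nM rapamycin and 250 nM Torin1 in both normoxia and hypoxia for six hours, adding phospho-4E-BP1, phospho-Akt Ser473 and phospho-ACC blots. If hypoxia still doubles acetylation on top of Torin1, it's working through something else. If Torin1 matches hypoxia and the two don't add, your model survives through a rapamycin-resistant output.

Otherwise, I'd consider these, in order:

1. Energy stress may drive both readouts. AMPK inhibits mTORC1 and may activate the tubulin acetyltransferase αTAT1. If phospho-ACC rises, try a direct activator such as MK-8722 at 1 µM in normoxia, then AMPK knockdown in hypoxia.
2. Acid or lactate may contribute, given the yellower medium. Measure its pH immediately, then compare hypoxia with extra buffering (25 mM HEPES) against normoxia at the lower pH, with and without 10 mM sodium lactate.
3. Slower beating may alter microtubule turnover. See whether 10 µM blebbistatin in normoxia reproduces the rise.

Alongside the Torin1 experiment, stain coverslips for acetylated tubulin and α-actinin. Fibroblast numbers won't change much in six hours, but this confirms that the increase is in myocytes. Lyse or fix immediately, ideally inside the chamber, because reoxygenation changes signaling within minutes.

If none of these explains it, ask whether the microtubules are simply living longer. You can blot your existing lysates for detyrosinated tubulin now: a parallel rise suggests stabilization, while acetylation alone points toward αTAT1 or HDAC6.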